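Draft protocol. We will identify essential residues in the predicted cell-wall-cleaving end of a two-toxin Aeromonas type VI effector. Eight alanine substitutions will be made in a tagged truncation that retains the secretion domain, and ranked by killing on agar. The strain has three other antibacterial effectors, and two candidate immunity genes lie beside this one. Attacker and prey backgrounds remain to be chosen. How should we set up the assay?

Comments. A loss-of-function screen needs a target that responds to the unaltered protein. Lacking a specific defence doesn't prove that a target will respond, and if it doesn't, every variant scores alike.

Locus-deleted Aeromonas would be the customary prey, but could make all eight mutants and their parent construct look dead. You might abandon a real toxin and overlook its immunity gene. The direct precedent is a single effector, with no known explanation.

Because an active, delivered domain can spare kin that have no immunity to it, establish the pair in a second species before ranking mutants.

1. Express the domain in E. coli with a periplasmic signal peptide, using the secretion domain alone as a control. If it isn't toxic, try another species.
2. Delete all four effectors from the attacker, retaining immunity and structural genes. Confirm Hcp secretion and no killing beyond that of a secretion-deficient mutant.
3. Deliver the unaltered truncation to E. coli and deleted kin carrying neither, either or both immunity genes. Start at four attackers per prey cell for four hours.
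4. Choose a species that is killed and is rescued by just one of the genes. Rank the variants against its empty-vector version, verifying that each is secreted.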